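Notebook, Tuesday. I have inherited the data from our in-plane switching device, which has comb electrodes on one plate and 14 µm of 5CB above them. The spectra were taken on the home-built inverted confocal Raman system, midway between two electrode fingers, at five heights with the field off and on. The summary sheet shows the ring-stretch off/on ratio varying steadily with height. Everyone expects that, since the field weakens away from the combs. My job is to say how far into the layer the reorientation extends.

The weakening field is a tempting explanation, but I cannot read it from these ratios. Turning the molecules in the plane still changes the refractive index that my polarised beam meets. The focus will shift and deform differently at each height, and that alone could draw a smooth trend.

I need a signal from the same volume that ignores orientation, and in 5CB that should be the 625 cm⁻¹ band. I will test it by rotating the polarisation on a uniform, untwisted cell. If it oscillates, I cannot use it.

Then I will return to the original spectra, call the 1605 cm⁻¹ area S and the reference area N, and plot R = (S_off/N_off)/(S_on/N_on) against height, with error bars that include N's noise. Only structure left in R counts towards my answer.

This correction has been established on just one cell design, so I will also plot N_off/N_on to see how large the optical factor is in ours. My report must say that anything thinner than our focal depth stays unresolved.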